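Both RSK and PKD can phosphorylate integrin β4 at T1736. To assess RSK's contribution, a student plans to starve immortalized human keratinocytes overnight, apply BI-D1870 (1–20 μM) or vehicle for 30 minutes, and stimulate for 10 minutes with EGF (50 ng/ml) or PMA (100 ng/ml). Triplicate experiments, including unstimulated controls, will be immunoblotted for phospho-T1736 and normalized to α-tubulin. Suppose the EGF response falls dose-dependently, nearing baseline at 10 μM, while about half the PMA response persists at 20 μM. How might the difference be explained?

The antibody reports phosphate on T1736 whichever kinase put it there, so I need to consider what each stimulus activates. EGF strongly drives ERK and hence RSK. PMA activates PKC, which feeds both ERK–RSK and PKD. If RSK were the only route, I would expect sufficient inhibitor to bring both responses towards baseline.

Could PMA simply activate RSK too strongly for the inhibitor? That could shift the dose curve, but retaining half the response at twice the dose that nearly abolishes the EGF response needs a substantial shift. A second kinase is likelier, especially if the curve plateaus. I also wonder about off-target inhibition, since BI-D1870 is imperfectly selective at these concentrations. That limits precise attribution, but general kinase suppression or loss of β4 within 40 minutes would poorly explain the difference between stimuli.

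My reading is that EGF-induced T1736 phosphorylation depends mainly on RSK, while PMA also recruits a BI-D1870-resistant route, most likely PKD. The surviving half need not be PKD's exact normal share, because both kinases compete for one site. PKD inhibition or knockdown combined with BI-D1870 should remove the remaining PMA response, while PKD loss alone should barely affect the EGF response.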